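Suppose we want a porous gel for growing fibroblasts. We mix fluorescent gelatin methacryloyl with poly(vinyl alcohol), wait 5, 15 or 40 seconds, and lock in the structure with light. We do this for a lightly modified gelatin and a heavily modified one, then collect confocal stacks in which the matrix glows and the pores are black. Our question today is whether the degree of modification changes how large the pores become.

Most of you would segment the black phase and run a distance transform. But picture an 80 µm pore that has captured a 4 µm droplet of gelatin at its centre while coarsening. The biggest sphere must now fit beside the droplet, so you get 80 minus 4, divided by two, or 38 µm. A better classifier cannot rescue you, because that droplet really is matrix. And if only one gelatin traps droplets, you will announce a difference in pore size that isn't there.

So look inside the pores, particularly at 40 seconds. Duplicate your mask, label the matrix components, and turn every island surrounded by pore into pore. Do that in three dimensions, or you will delete struts that merely look isolated in a slice. Now calculate diameters from both masks for every gel, and see whether the gap closes.

This repair is argued from geometry and still needs validating, so check it by measuring wall to wall yourself, in stacks with and without droplets. Where droplets cannot be separated from walls, report the manual values and say so.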